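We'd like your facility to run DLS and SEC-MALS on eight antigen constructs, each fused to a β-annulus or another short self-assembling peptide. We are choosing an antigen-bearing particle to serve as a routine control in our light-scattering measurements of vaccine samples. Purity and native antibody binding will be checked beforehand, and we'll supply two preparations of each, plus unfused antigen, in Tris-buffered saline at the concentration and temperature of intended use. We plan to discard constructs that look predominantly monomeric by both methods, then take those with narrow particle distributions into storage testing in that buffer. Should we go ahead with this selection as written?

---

Could a useful particle look monomeric? Short assembling peptides often associate weakly and need a threshold concentration. A size-exclusion column dilutes a sample roughly tenfold over tens of minutes. A reversible particle could fall apart on the way, and a large one could be lost on the column. I would hesitate to reject anything on SEC-MALS alone.

But does your rule do that? No, it also requires a monomeric result by DLS, which sees the sample at its working concentration. How easily would DLS miss assembly? For small particles, scattering per unit mass rises roughly with molecular mass. A 60-subunit particle holding just five percent of the protein would scatter about three times as much as all the remaining monomer. A mostly assembled sample is very unlikely to look monomeric.

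Could that sensitivity let a poor construct through? Yes, a little aggregate can dominate DLS. But irregular aggregates tend to give broad distributions that vary between preparations. You have two preparations, unfused antigen for comparison, and a concentration trace from the column. Storage testing then provides another filter.

Might a rejected construct assemble at higher concentration or in another buffer? It might, and that would matter if you were asking whether it can ever assemble. You need a routine control that works in this buffer, at this concentration and temperature. A construct that stays monomeric there has failed the relevant test. The purity and antibody checks also make degraded or misfolded antigen an unlikely cause of confusion.

I am fairly confident that the selection fits its purpose. Go ahead as written.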